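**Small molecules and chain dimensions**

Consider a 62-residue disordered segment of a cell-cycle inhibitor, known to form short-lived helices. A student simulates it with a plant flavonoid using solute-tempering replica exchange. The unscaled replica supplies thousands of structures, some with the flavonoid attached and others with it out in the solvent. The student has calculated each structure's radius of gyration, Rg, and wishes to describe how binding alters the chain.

The measurement requires a second simulation containing no ligand. This apo run must match the first in force field, box and temperature ladder, and have comparable length.

Detached frames are an unreliable substitute. They should reproduce apo at full equilibrium in a large box, but apparently converged runs can leave them roughly 1 Å too expanded, enough to create a compaction that never occurred. The discrepancy is not well characterized across proteins, so its size and sign must be checked each time.

1. Select bound frames using a 6 Å heavy-atom contact cutoff.
2. Compute ΔRg = Rg(bound) − Rg(apo). Its uncertainty is the square root of the summed squared blocking errors.
3. Report Rg(unbound) − Rg(apo) alongside it.
4. Calculate helicity as Sα = Σ(1 − x⁸)/(1 − x¹²), where x is each six-residue window's RMSD from an ideal helix divided by 0.8 Å.
5. Compare the apo and bound populations having both low Rg and high Sα, testing several thresholds.

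The final step matters because compact helical states can gain population while mean size stays constant.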